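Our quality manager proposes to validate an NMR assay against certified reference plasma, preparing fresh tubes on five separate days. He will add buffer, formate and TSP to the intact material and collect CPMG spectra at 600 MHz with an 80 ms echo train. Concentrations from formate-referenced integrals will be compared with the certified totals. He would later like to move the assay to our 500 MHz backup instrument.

Even repeatable results will read low, some by up to half, because protein broadens and weakens the peaks. For each resolved peak, he should subtract the protein-free half-height width and formate's increase over its own standard width. Multiplying the concentration by (0.567 × remaining Hz + 0.9984) gets within about 10% of the total.

At 500 MHz, he should check raw and corrected values against recovery-adjusted methanol extracts. Should both miss, my first try would be refitting the slope by titrating albumin into TSP.

For now, he should validate corrected values at 600 MHz.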